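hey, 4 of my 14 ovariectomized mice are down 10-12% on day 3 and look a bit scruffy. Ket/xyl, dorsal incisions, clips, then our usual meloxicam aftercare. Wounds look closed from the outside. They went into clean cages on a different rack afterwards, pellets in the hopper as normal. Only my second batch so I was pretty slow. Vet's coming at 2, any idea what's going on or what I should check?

My best bet is dehydration and undereating after a long anesthetic, possibly with a water problem on the new rack. Check these now:

1. Test each valve or sipper and look for skin tenting. If the four share a cage, suspect water first.
2. Check whether they feel cold or had the longest surgeries. Give warmth, floor mash and, if your protocol allows, 0.5 to 1 mL warm saline subcutaneously.
3. Look for squinting or hunching. Meloxicam lasts only hours in mice, so daily or drinking-water dosing can leave gaps. Ask before giving more, since dehydration risks kidney injury, and buprenorphine may be safer.
4. Look for swelling, discharge or a bulge under the clips, suggesting infection or herniation.
5. Note the meloxicam dose, route and duration for the vet. Several days at high doses can injure the gut and cause weight loss, possibly more so in females.

Call the vet now if any are cold, pale, bloated, barely responsive or breathing hard. Next batch, give fluids and mash from the start, and consider isoflurane.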